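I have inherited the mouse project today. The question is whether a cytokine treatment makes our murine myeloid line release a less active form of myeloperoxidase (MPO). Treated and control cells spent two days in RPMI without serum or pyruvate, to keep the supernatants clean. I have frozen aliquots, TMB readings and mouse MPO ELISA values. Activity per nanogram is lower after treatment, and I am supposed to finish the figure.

Those two days without serum or pyruvate stand out, because both scavenge hydrogen peroxide. Cells and lit medium generate peroxide, which permanently disables MPO while leaving it visible to the ELISA. If the cytokine merely raises peroxide output, I could get this result with identical enzyme. The frozen aliquots cannot settle it, since any damage is already done.

I need new cultures in complete medium, kept dark, with catalase present throughout and the medium replaced daily. I will titrate from around 0.5 µM and pick one dose on the plateau for both conditions. Evidence for rescue covers only a few lines, so I will check ours against catalase-free wells.

Harvests get 50 nM catalase and 1 mM PMSF, a spin, and storage at −80°C. Because catalase would consume the assay's peroxide, I will capture with anti-mouse MPO and wash before TMB. Separate ELISA wells and a shared mouse MPO standard give me 100 × active / total. Protected controls should approach the standard. I will suggest an altered enzyme only if the treatment gap survives saturating catalase.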